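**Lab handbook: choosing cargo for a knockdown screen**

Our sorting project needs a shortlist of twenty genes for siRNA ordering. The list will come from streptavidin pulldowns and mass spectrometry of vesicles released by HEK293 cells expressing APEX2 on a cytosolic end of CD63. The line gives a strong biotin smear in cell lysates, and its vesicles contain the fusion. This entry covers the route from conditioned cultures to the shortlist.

The usual shortcut is to label the whole dish and purify vesicles afterwards, but this can yield vesicles with no detectable biotinylation. The shortlist would then largely reflect bead background.

1. **Remove the medium before any reagent is added.** Vesicles label poorly there, possibly through dilution, and later concentration does not repair this.
2. **Make the pellets.** Clear cells and debris, ultrafilter about tenfold and precipitate with polymer, so that the reaction meets concentrated vesicles.
3. **Label a pellet intact.** Use 500 µM biotin-phenol for 30 minutes, then 1 mM H2O2 for one minute. Pipette gently, since dislodged material is lost.
4. **Stop the chemistry before lysis.** Wash with 10 mM ascorbate, 5 mM Trolox and 10 mm azide, and include these in the RIPA buffer to prevent further tagging.
5. **Require a smear above a no-peroxide pellet.** Support for this procedure is narrow, so each construct needs checking.
6. **Capture labelled and unlabelled pellets alike.** Polymer brings down contaminants, so order siRNAs only against enriched proteins, treating them as candidates for co-packaging.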